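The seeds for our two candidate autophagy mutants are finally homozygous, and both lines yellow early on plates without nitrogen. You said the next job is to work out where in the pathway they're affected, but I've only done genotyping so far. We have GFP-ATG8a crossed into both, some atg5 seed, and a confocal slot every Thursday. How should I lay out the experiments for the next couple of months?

Start with GFP-ATG8a cleavage, which tests delivery to the vacuole. Spend weeks one to three blotting seven-day seedlings after 0, 16 and 48 hours without nitrogen, alongside the wild-type reporter. Cross the reporter into atg5 now, and meanwhile use plain atg5 as your control on NBR1 and lipidation blots.

Use Thursdays in weeks three to six to image roots starved overnight with and without 1 µM concanamycin A, which preserves autophagic bodies. Few puncta and few bodies suggest a formation block but can't name the step, since protein on tiny stalled membranes can look cytosolic. Accumulating cytoplasmic puncta without bodies suggest failed closure or fusion, while bodies persisting without drug suggest poor vacuolar breakdown.

Finish with protease protection to separate closure from fusion or, for formation blocks, image and fractionate matched roots starved for 30 minutes. Blot total, soluble and membrane fractions for ATG8 lipidation (6 M urea gels) and, antibody permitting, ATG5. ATG5 lost only from membranes suggests failed recruitment, while retained ATG5 with less lipidation suggests a later block, at or before lipidation. If both persist, faulty initiation or assembly remains possible.

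If flux is normal, test dark-induced carbon starvation and consider nitrogen metabolism instead.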